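Bright damage-checkpoint foci can dot a minority of cells in a yeast culture that grows perfectly well. When chromosome ends are poorly protected, a few cells expose long stretches of single-stranded DNA and can supply most mutations. Growth, dominated by the healthier majority, gives little hint of them.

Geneticists meet something similar when asking which transcription factors' binding sites are disrupted by variants that alter chromatin opening. A factor important in one cell type fades from view when regions from the whole tissue are tested together. In each case, a distinct subgroup is submerged in a summary of everything.

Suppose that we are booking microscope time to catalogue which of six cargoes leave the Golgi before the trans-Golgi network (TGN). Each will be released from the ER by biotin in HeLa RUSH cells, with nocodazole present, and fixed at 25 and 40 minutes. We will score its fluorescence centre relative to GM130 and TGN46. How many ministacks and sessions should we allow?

Settle what the score represents before choosing a sample size. It summarises every cargo molecule in a stack, so the TGN pool can be obscured as the damaged yeast or the single cell type is. Here the hidden group need not even be small: 70% in the TGN and 30% newly arrived at the cis face can read as trans-Golgi. Cargoes would be catalogued as bypassing a compartment in which they are accumulating, however many stacks we measured. Not every laboratory finds this, so schedule checks for each cargo.

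1. Book a chase of at least 60 minutes, ending when the ER has emptied but Golgi signal remains.
2. For cargoes that plateau, reserve immunogold electron microscopy at 25–40 minutes. Count gold by compartment in more than 15 stacks.
3. For soluble cargoes, add a site for furin, which resides mainly in the TGN, and blot lysate and medium for cleavage.
4. Assign a route only when the results agree.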